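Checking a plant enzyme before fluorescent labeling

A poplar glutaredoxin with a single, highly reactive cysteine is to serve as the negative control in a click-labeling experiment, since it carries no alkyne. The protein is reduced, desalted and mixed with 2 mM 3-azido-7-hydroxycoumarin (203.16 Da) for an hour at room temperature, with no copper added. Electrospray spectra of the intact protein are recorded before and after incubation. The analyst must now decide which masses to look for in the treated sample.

An intact-protein spectrum reports the chemistry that occurred, and aryl-type azides have chemistry of their own with thiols. At millimolar concentration, they can modify a reactive cysteine within an hour at room temperature, without copper or alkyne. The thiol attacks the azide, nitrogen leaves, and a sulfenamide remains. Searching only for the parent mass can therefore miss much of the protein.

Prepare three entries relative to the reduced enzyme. The first is unmodified protein at 0 Da, which need not dominate. The second is the sulfenamide, at the average azide mass minus 28.01 Da, here +175.15 Da. The third is sulfur loss at −32.06 Da, so deconvolution must extend below the parent. Distinguish this from dehydroalanine at −34.08 Da.

Both new peaks should be absent from vehicle-only and thiol-blocked samples. The origin of sulfur loss is unresolved, but if gentler source conditions shrink it while the adduct grows, fragmentation is likely and the adduct alone understates modification.

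The evidence for this pattern is narrow and does not predict abundance, so measure a time course with your own enzyme.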